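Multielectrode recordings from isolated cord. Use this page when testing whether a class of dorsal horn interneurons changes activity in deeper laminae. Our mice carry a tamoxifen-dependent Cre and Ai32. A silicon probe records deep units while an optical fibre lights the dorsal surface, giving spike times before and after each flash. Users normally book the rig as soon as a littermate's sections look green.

1. **Book the rig at least three weeks after tamoxifen.** This matters most. Green cells at one week may depolarize by only a few millivolts, so a flat histogram would say nothing about the circuit. For five-week-old tissue, dose at postnatal day 14.
2. **Calibrate each new driver by patching.** Hold labelled cells at −70 mV, apply 500 ms of light, and graph peak current against days since dosing. The suggested delay derives from one line induced in juveniles, and yours may differ.
3. **Give every group the same delay.** Otherwise, unequal opsin levels can pass for a treatment effect.
4. **Check firing from rest at 0.1, 2 and 10 Hz.** Record success rate and jitter using the same fibre and preparation. Even with lifelong expression, some populations manage 10 Hz while others miss at 2 Hz.
5. **Begin with ten 5 ms flashes, ten seconds apart.** Go faster only if step 4 allows it. Report "no effect" only once the labelled cells are known to spike, since the probe cannot reveal their subthreshold responses.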